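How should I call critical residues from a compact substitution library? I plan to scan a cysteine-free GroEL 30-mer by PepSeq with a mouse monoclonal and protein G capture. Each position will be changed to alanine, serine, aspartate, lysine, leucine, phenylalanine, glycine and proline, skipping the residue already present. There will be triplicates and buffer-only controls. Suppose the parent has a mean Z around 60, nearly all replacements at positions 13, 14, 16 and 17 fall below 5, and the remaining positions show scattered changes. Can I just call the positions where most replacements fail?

Yes, that is the right analysis for your design.

The special concern in scans of DNA-barcoded, in vitro translated peptides arises when a substitution puts cysteine into a cysteine-free parent. That can lower enrichment even outside the epitope and be mistaken for a contact. Your parent has no cysteine and none of your eight replacements adds one, so there are no such variants to control for or exclude.

You can proceed in the usual way.

1. Calculate Z scores using your buffer-only controls, which account for differences in tag abundance. Check that the triplicates agree, then take the mean for each peptide.

2. Confirm that the parent is well above the threshold for lost binding. A parent near 60 leaves plenty of room above a cutoff of 5.

3. At each position, count the replacements with a mean Z below 5. Divide by the number actually tested, which will be seven where the native residue is on your list and eight elsewhere.

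4. Call a position critical when most replacements fail and those failures are chemically varied. Your panel covers small, charged, polar and bulky hydrophobic residues, so you can judge this directly. The recipe requiring 12 failures is for a full set of 19, so state the majority rule you use for your smaller panel before looking at the data.

5. Leave isolated changes uncalled. Flanking substitutions can move Z scores widely without a consistent direction by amino acid, and enrichment depends on probe quality, presentation and recovery as well as binding. One low value therefore does not identify a contact.

6. Show the individual substitution scores alongside the calls, so readers can see the agreement behind each one.

If the results look as you describe, report positions 13, 14, 16 and 17 as critical for binding, and go ahead with the library as designed.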